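To sort proteins between promoters and enhancers, two kinds of gene control region, researchers pull down chromatin by a chemical mark typical of each and ask which recovers more protein. But regions around silenced promoters carry a little of both marks, and some Polycomb proteins sitting there get called enhancer binders.

Now consider pharmacology. Two biosensors regarded as reporters of the signalling protein Gs respond to activation of Gq/11 as well. When a receptor turns on both, Gs gets credit for the entire response. In each field, the rule catches more than its name promises.

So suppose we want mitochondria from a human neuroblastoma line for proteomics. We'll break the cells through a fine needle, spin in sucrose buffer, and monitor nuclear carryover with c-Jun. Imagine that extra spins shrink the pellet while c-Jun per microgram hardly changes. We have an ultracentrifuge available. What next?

Notice that we have let one label define what we're removing. If the thing we're keeping also carries it, purification will always seem to fail. Our c-Jun band is like the enhancer call or the sensor's glow, and mitochondria may be the extra contributor, like silenced promoters or Gq/11. We could spend the whole sample on gradients without needing any.

I say "may" because we haven't checked this line. In HepG2 cells, though, c-Jun and Jun-D really are in mitochondria, so their presence can't demonstrate nuclear carryover. Before spinning again, blot 20 µg of each fraction for the chromatin protein histone H3. You need a strong nuclear band. Then, if the mitochondria show clear H3, break the cells more gently. If a long exposure shows next to none, they have passed the nuclear check.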